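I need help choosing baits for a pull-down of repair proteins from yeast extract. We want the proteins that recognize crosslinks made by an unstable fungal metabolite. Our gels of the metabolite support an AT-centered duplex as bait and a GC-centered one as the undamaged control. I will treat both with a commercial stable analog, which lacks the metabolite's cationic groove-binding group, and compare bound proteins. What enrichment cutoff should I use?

Before choosing a cutoff, find out which duplex gets crosslinked. The missing group may have both favored AT sites and excluded GC sites. A fully reactive analog could therefore damage your control and largely spare your bait, turning the enrichment backwards.

Treat both duplexes with each compound under matched, subsaturating conditions. On denaturing gels, divide crosslinked signal by total signal and compare the order within each compound. Precedent for reversal is slim, but this will reveal it. If the order or the mapped reacting bases differ, make your bait with the metabolite.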